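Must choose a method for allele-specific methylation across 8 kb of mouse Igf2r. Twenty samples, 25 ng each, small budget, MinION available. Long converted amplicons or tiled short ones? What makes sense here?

I'd use enzymatic conversion and tiled amplicons of about 1 to 2 kb, barcoded on one MinION flow cell. Your 25 ng contains only about 4,000 copies per allele, so an 8 kb converted product risks representing very few molecules. Native nanopore targeting needs far more DNA.

Each tile must contain a heterozygous SNP that survives conversion, so check your strains first and avoid C/T differences on the amplified strand. Convert without shearing, keep primers off CpGs and SNPs, and use a uracil-tolerant polymerase in two alternating multiplex pools. Aim for several hundred reads per tile.

Pilot on spare DNA, including a 50:50 methylated and unmethylated mixture to expose PCR bias. If SNPs are dense, 300 bp bisulfite amplicons are cheaper. If they are sparse, try stretching individual tiles to 3 or 4 kb.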